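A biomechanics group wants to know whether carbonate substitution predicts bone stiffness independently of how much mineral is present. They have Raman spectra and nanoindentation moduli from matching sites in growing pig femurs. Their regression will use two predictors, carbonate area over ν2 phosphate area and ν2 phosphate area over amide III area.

Both predictors contain ν2, which overlaps a matrix shoulder at 380–410 cm⁻¹. Raman signals add, so integration returns P + kM, where P is phosphate, M is amide III and kM is the organic contribution. With carbonate C, the predictors become P/M + k and (C/P)/(1 + kM/P). Apparent substitution therefore rises with mineralisation even when true substitution is constant.

To recover P, fit 375–500 cm⁻¹ with one Gaussian near 392 cm⁻¹ and four starting at 420, 430, 450 and 460 cm⁻¹, summing only those four. Keep baseline anchors off the shoulder, or part of P is subtracted.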